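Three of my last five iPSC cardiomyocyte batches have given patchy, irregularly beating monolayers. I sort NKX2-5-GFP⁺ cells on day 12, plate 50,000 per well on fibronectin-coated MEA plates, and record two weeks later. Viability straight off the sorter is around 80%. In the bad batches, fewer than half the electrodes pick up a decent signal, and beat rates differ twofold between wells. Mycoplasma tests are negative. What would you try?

My best bet is that too few cells survive and attach to form a connected sheet. Viability straight off the sorter misses cells that die overnight, and the remaining islands beat independently, which would explain both the silent electrodes and the variable rates.

I'd sort with a 100 µm or larger nozzle at low pressure, collect into medium with 10 to 20% serum or serum replacement, and include 10 µM Y-27632 for the first 24 hours. Recount after spinning, since sorter counts overestimate recovery. Plate 50,000 live cells in a 5 to 10 µL drop over the electrodes, let them attach for an hour in a humidified incubator, then add medium slowly.

The next suspect is the coating. Use 50 µg/mL fibronectin for an hour at 37°C and remove it from only a few wells at a time, because small spots dry quickly and then support attachment poorly. If sheets form but later peel, try Matrigel or Geltrex and gentler half-medium changes.

Third is variable differentiation. NKX2-5 also marks progenitors that can produce non-myocytes, and these can overgrow in two weeks. Stain some sorted cells for cardiac troponin T, aiming for at least 90%, and check whether your bad batches had lower GFP percentages or started beating late. If purity is low, tighten the gate or sort around day 15 to 20.

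To separate these in one run, plate 50,000, 75,000 and 100,000 cells and photograph them on days 1, 3 and 7, using matching spots on ordinary plastic if your plates are opaque. Early gaps rescued by density suggest survival, bare patches at every density suggest coating, and expanding non-beating areas suggest purity. Record at a fixed time after feeding, following 15 to 20 minutes of equilibration at 37°C with CO₂, since rate is very temperature sensitive.

If it stays unreliable, replace sorting with about four days of lactate selection in glucose-free medium, then allow a few days of recovery before replating.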